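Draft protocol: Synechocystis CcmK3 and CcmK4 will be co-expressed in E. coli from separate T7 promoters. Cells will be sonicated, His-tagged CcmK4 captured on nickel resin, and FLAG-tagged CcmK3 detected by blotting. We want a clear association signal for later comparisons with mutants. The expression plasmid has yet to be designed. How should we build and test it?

Comments: Detection depends on extending each protein, and an extension tolerated at one end may interfere at the other. Some bacterial proteins reach host cells efficiently with a reporter at only one terminus, possibly because the alternative masks a signal or upsets folding.

Here, the wrong ends would make genuine partners look weakly associated. Tagging CcmK4's C-terminus probably leads to proteolysis, and same-end tagging reduces the partner band for unknown reasons. Proceed as follows.

1. Place His on CcmK4's N-terminus and FLAG on CcmK3's C-terminus.
2. Co-express His- and FLAG-tagged CcmK4 as a positive control.
3. Induce with 0.2 mM IPTG for three to four hours at 37°C.
4. Confirm intact bait in the eluate, then compare FLAG bands.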